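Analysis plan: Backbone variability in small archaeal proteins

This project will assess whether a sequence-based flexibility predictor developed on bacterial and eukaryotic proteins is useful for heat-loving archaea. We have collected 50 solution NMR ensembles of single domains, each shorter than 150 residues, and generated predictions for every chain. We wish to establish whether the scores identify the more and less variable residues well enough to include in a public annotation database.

Primary criterion. The predictor will be accepted only if it significantly outperforms PSIPRED assignments coded as helix 1, strand 2 and coil 3. A test against zero, even adjusted for disorder, would reward merely recognizing loops, which are usually the more variable parts of a fold.

Calculation. Each residue's reference value will be its RMSD averaged across all locally superposed ten-residue windows that contain it. Spearman coefficients will be computed within proteins using mean ranks for ties. Predictor-minus-baseline differences will enter a two-sided Wilcoxon signed-rank test. Acceptance requires a positive median difference and p < 0.05.

Context. We will score a disorder predictor, DynaMine as 1−S², and CABSflex started from one experimental model, tabulating medians and fractions reaching 0.6 and 0.7. CABSflex will supply the practical upper reference. We anticipate about 0.7, although that expectation may not hold for thermophiles.

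Limits. Strongly negative cases will be examined for disulfides and cofactors. Annotations will describe relative ensemble variability only, because spread also reflects sparse restraints and establishes neither amplitudes nor timescales.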